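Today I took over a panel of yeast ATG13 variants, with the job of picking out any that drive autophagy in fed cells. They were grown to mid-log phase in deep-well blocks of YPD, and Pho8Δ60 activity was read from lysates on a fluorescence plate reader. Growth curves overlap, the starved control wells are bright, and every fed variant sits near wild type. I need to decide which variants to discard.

I should retest the panel after four and eight hours in 200 mM hydroxyurea before discarding anything. Fast division dilutes activated reporter in wells just as in flasks, pushing real differences toward background even when growth curves match. The starved wells escape that dilution, so they cannot reassure me. After arrest, I will look for protein-normalized activity that builds while treated wild type stays level. Since the evidence covers just one allele, I will confirm slowed growth and use phospho-Sch9 to check that TORC1 remains on. Until then, these variants are unresolved.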